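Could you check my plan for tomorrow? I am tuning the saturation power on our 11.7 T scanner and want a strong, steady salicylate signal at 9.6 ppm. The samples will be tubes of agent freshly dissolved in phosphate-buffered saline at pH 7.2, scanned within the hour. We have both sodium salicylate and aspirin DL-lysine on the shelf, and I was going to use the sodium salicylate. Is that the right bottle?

Your tubes contain only buffer and agent, so there are no esterases and no delivery step. Aspirin can outperform sodium salicylate in the kidneys of a living mouse, where enzymes unmask its phenolic proton within minutes and it may reach tissue more readily. In fresh buffer it hydrolyzes slowly and stays almost silent.

Use sodium salicylate as planned. Hold pH and temperature constant, and at each power divide the signal saturated at +9.6 ppm by the unsaturated signal. Subtract that ratio from one, and compare the result with a buffer-only tube.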